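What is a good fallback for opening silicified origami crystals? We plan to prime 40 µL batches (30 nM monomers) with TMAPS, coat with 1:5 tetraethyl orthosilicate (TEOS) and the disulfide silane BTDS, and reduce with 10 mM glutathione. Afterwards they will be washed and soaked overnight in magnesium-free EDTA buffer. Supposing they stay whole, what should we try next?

Best answer: People will suggest that leftover magnesium is holding the lattice together, but washing and a night in EDTA should deal with that.

I'd go back to the synthesis, where a breakable unit and an unbreakable one are offered to the same surface at once. If the unbreakable one deposits sooner, it can link up into a cage, and cutting the later additions releases nothing.

That is probably what TEOS does ahead of the bulkier BTDS. You could spend weeks adjusting the reductant when the supporting silica has nothing to reduce. Not every lab finds this with blends, so keep yours in the next run as a test.

One part TEOS in six can be enough to keep a coat from degrading, so try none at all, with plenty of BTDS to offset its sluggish growth. Shake the crystals for 30 minutes at 4°C with 0.75 µL of TMAPS diluted 1:9 in methanol. Add about 1.9 µL of neat BTDS, warm stepwise to room temperature over eight hours, and shake overnight. Repeat your reduction and EDTA soak, including an aliquot without glutathione. That aliquot should hold while the reduced crystals come apart.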